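Dear colleague,

OmpA, a protein anchored in the bacterial envelope, can survive a protease treatment meant to shave only the cell surface, possibly because it is sheltered. Meanwhile, in leaky cells, soluble proteins inside are digested and mistaken for surface ones. A durable control cannot vouch for more vulnerable material.

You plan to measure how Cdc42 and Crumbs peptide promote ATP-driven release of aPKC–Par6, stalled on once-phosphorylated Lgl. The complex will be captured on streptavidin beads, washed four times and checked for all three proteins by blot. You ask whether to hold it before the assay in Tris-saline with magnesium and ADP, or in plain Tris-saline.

Your purification could also reach beyond its target, since small ligands can escape while proteins hold fast. Those three bands are your OmpA, and ADP is what they can't vouch for. Isolation probably empties the kinase's pocket, letting ATP skip the slow ADP departure that your regulators appear to hasten. From plain buffer, expect ATP alone to release about 80% in minutes, hiding most regulation.

Take the first option, because here a better control would only reveal the loss, and you need to reverse it. Use 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes. Then add regulators and immediately 100 µM ATP at 16 °C. Sample over 15 minutes, and confirm that ATP alone now releases little.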